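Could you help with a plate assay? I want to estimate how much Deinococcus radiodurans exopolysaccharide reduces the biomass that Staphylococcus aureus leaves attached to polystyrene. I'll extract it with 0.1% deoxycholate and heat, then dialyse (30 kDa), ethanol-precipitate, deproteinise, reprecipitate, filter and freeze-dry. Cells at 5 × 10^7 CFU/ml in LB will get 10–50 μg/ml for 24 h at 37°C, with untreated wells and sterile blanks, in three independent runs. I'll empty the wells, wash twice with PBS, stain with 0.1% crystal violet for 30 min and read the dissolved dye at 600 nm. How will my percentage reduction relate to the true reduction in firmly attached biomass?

Crystal violet stains the cells and matrix that survive washing, which is close to the quantity you want. The question is whether anything breaks that proportionality differently in treated and untreated wells.

The preparation could kill cells or slow their growth, and the stain would not distinguish that from blocked attachment. However, fewer cells leaving less material on the plastic is still a real reduction in attached biomass. It would matter only if you claimed a specific antibiofilm mechanism, for which you would need growth measurements. Residual deoxycholate is similarly a question of cause, and little should survive dialysis and two precipitations.

The polysaccharide might also stick to the wells and bind dye, making you underestimate the reduction. A 200 μl well would contain only 2–10 μg, however, and most should leave with the medium and washes. An adsorbed film should stain very little beside an established S. aureus biofilm, so this would matter mainly near complete inhibition. A cell-free well at 50 μg/ml would show its size.

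Finally, very heavy staining can exceed the reader's linear range, compressing the untreated value and understating the effect. Reading at 600 nm is close to the dye's absorbance maximum, so if values exceed roughly 2, dilute all the dissolved samples equally and reread them.

Your percentage should therefore be a fair, approximately one-to-one estimate of the true reduction in firmly attached biomass, with no large bias expected in either direction. Rinse away unbound dye and calculate it within each run as 100 × [1 − (treated − blank)/(untreated − blank)]. A 60% fall in corrected absorbance means roughly 60% less material withstanding two PBS washes, counting live cells, dead cells and matrix together.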